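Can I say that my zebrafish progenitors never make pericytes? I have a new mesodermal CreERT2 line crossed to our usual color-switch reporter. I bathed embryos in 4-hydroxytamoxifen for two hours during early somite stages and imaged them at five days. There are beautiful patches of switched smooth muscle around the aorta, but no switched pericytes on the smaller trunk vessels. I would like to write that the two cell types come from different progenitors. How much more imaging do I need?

Most people would image more larvae at higher laser power. That helps with faint cells, but it cannot reveal descendants of a cell whose reporter never recombined. A short pulse supplies limited Cre activity, and reporters differ in how readily they respond. In mice, even two at the same locus can differ more than tenfold, with the brighter one labeling fewer cells. You could have brilliant smooth muscle and still miss a real pericyte contribution.

Put your effort into a second reporter.

1. Choose one known to recombine readily, and confirm that both reporters can be expressed in pericytes, for example in fully switched fish.
2. Breed siblings carrying the driver and either reporter. Treat them in the same bath.
3. Dissociate pools of each genotype and use flow cytometry to measure switched cells divided by live cells. Calculate the ratio between reporters separately for several clutches, since it may vary widely.
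4. If all the colors can be distinguished, confirm the difference in fish carrying both reporters.
5. Search deep confocal stacks for small clusters. For each reporter, divide switched cells bearing a pericyte marker by all switched cells.
6. Confirm any new fate with an independent marker, check where the driver is expressed during the bath, and examine untreated siblings for leak.

The evidence for large reporter differences here comes from limited mouse work, so only your own comparison can rank your fish lines.

If the second reporter reveals pericytes, treat the fraction of pericytes labeled as a minimum contribution, with other sources still possible. If a demonstrably sensitive reporter also finds none, your negative result is much stronger. For now, write that pericyte labeling was not detected and that incomplete recombination could have concealed a contribution. Leave out the claim of different progenitors.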